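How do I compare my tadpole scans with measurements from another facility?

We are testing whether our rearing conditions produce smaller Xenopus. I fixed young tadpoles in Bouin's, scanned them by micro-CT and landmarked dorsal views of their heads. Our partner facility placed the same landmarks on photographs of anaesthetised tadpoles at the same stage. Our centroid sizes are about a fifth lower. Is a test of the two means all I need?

First put both sets on a living scale, because your fixative could account for the entire gap. In embryonic mouse heads, expect Bouin's to remove roughly a quarter of linear size, whereas formaldehyde–glutaraldehyde mixtures remove less than a tenth. No blanket allowance covers both, and a significance test cannot separate rearing from processing.

Photograph a new batch of stage-matched tadpoles anaesthetised and submerged. Run them through your exact protocol, rephotographing in the same position after fixation and after scanning. With identical landmarks, calculate:

fraction retained = mean processed centroid size / mean fresh centroid size

estimated living size = measured size / fraction retained

Reposition and remeasure about ten animals on separate days to confirm that the change exceeds measurement error. Then compare facilities, carrying the fraction's uncertainty into the result.

For a sense of scale, the mouse divisor of 0.735 would turn your ratio of 0.80 into about 1.09, reversing the difference. Don't publish with that borrowed value, though. Shrinkage reports are inconsistent between labs, and only your own calibration will show what tadpoles do.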